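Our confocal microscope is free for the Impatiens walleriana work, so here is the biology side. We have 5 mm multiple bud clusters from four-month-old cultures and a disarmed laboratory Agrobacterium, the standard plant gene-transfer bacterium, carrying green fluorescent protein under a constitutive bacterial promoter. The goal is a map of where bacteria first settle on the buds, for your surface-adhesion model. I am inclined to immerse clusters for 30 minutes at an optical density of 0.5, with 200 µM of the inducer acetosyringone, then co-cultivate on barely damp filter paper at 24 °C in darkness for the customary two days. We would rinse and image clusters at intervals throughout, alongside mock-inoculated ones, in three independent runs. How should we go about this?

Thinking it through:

At an optical density of 0.5, your buds will meet a few hundred million bacteria per millilitre, so first contacts will happen during the immersion itself. What follows is a mixture of firmer attachment, movement and division. Even with a slow doubling time of four hours, two days allows up to twelve doublings, enough for one cell beside a leaking cut to become thousands. A bright patch at 48 hours could therefore mark good feeding as easily as good adhesion. An endpoint alone would mislead your model, but you are imaging throughout, so you can see arrival separately from later growth.

The liquid moves too. As the filter paper draws off the film, it can pull loose bacteria into creases between the buds. Rinsing before imaging should remove most of those, and clusters taken straight from the suspension will not have experienced that drainage at all.

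The buds themselves are alive and expanding, which could shift your landmarks over two days. Over the minutes to hours in which bacteria first attach, however, that growth should be negligible against the size of a 5 mm cluster.

As for the signal, a constitutive bacterial promoter means the cells arrive already fluorescent, so there is no wait for acetosyringone induction or gene transfer. Older or wounded plant tissue can glow green, but your mock-inoculated clusters will show that background, and individual bacterial rods are distinguishable from diffuse fluorescence at high magnification. Three independent runs will then show whether the pattern repeats.

I am fairly confident that your plan is sound, so go ahead with those conditions. When setting the intervals, put the first at the end of the immersion and the next few within the opening hours, using a fresh cluster each time so that rinsing does not alter later observations. Those early images will give you the settlement map, and the remainder will show how the colonies develop from it.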